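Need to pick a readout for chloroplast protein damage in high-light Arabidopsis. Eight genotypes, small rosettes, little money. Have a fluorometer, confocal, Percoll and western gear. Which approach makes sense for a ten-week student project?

I'd use the fluorometer to measure Fv/Fm with and without lincomycin, then confirm the interesting genotypes with D1 westerns. Assuming it's a chlorophyll fluorometer, this is cheap and needs very little tissue. D1 is the main target of photodamage, and lincomycin blocks its replacement, so you can separate faster damage from poorer repair.

Float detached leaves from three- to four-week-old plants on water or 1 mM lincomycin overnight in darkness. Measure starting Fv/Fm, then expose them to about 1,000 µmol photons/m²/s for one, two and four hours, dark-adapting for 20 minutes before each reading. Follow recovery of the water-treated leaves in dim light at four and 24 hours. Use six plants per genotype in each of three independent runs. A faster decline than wild type with lincomycin suggests more damage, while a difference that lincomycin abolishes points to repair.

For westerns, freeze 20 to 30 mg of leaf from wild type and the best two or three genotypes. Total extracts are fine. Load equal leaf area, include a 25, 50 and 100% dilution series of untreated wild type, and heat at about 65°C, since boiling aggregates membrane proteins. Expect the clearest D1 loss with lincomycin.

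Sow staggered batches before the student arrives. Allow two weeks to find a dose that roughly halves wild-type Fv/Fm with lincomycin, four for screening, three for blots and one for writing. Randomise positions and check leaf temperature, because a hot or uneven lamp can easily create a phenotype. A clear tray of water beneath it makes a cheap heat filter.

If your genes concern stromal proteins, a carbonyl blot gives a broader, though noisier, measure of oxidation. The confocal is better if you suspect whole-chloroplast degradation, and I'd skip Percoll because it would consume too many rosettes. If your fluorometer can't deliver saturating pulses, borrow a handheld one or run D1 blots on all eight genotypes at a single exposure time.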